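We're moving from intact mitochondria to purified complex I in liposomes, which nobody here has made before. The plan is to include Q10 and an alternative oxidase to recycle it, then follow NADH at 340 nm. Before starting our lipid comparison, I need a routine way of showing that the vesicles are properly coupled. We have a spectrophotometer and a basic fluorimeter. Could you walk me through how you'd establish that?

I'd use the stimulation of NADH oxidation by an uncoupler as your routine measure, backed by ACMA quenching to show proton pumping.

Start with 10 mM MOPS, pH 7.5, and 50 mM KCl at 30 °C, with matching buffer inside the vesicles. Use roughly 1 µg/mL complex I and 200 µM NADH, record a linear rate at 340 nm, then add gramicidin at about 0.5 µg/mL, titrating once to find maximal stimulation. The uncoupled rate divided by the initial rate is your respiratory control ratio. A reproducible 1.5 to 2 is an encouraging start, though values depend strongly on enzyme source and lipids. Check that extra alternative oxidase doesn't raise the uncoupled rate, since limiting quinol oxidation hides coupling, and that 1 µM piericidin A blocks turnover.

In the fluorimeter, use 0.5 µM ACMA, with excitation near 410 nm and emission near 480 nm. Include 0.1 µM valinomycin so that membrane potential doesn't restrict the pH gradient. NADH should produce a quench that uncoupler reverses and piericidin prevents. Treat this as qualitative, because a minority of tight vesicles can give a substantial signal. If you also want to see membrane potential, use oxonol VI without valinomycin.

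Good quenching with a ratio near one suggests limiting oxidase or Q10, or a mixture of tight vesicles and leaky or unincorporated material. Turnover without quenching points first to residual detergent, so extend its removal, then try less protein per lipid.

Before comparing lipids, make three independent batches of one reference mixture, such as 8:1:1 PC:PE:cardiolipin by mass, with about 10 nmol Q10 per mg lipid and a 50:1 lipid to protein mass ratio. That establishes your normal scatter. Include this reference in every comparison and report both rates alongside the ratio. Lipids can also change orientation, so measure NADH:APAD activity with and without about 15 µg/mL alamethicin to estimate the outward-facing fraction.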